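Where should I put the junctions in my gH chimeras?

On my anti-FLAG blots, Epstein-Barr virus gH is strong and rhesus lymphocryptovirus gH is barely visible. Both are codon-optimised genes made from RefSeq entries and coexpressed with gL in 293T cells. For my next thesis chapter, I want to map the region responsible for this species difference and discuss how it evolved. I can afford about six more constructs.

Most people would begin by swapping whole domains, but here that could spend six constructs mapping a database mistake. The original rhesus RefSeq gH has a probable assembly error near residue 614. Three extra bases leave the reading frame open while removing a cysteine and introducing a proline, and expression suffers severely. Your swaps could point convincingly to that region without telling you anything about evolution.

First obtain the independently resequenced gH from the same strain, rather than the submission that RefSeq copied. Align both versions with several homologues and inspect each residue, since overall identity hides short faulty stretches. Check the native DNA wherever mismatches adjoin a gap.

Then order one construct that changes only the disputed segment to the version supported by reads and conservation. Blot it beside both existing constructs, all with gL, using dilutions of equal total protein and normalised, unsaturated signals.

The size of the recovery needs measuring, and equal expression is not guaranteed. Design chimeras only if a reproducible gap remains, using the corrected gene as the parent.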